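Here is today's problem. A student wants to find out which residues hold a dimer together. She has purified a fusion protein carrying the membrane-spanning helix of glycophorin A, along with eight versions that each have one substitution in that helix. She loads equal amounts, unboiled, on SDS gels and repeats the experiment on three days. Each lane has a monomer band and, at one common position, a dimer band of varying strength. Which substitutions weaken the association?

Bands like these arise because some subunit contacts survive detergent. Pairs that hold together travel as dimer, and those that separate run ahead as monomer. Ordinarily, then, more dimer means a stronger association under the gel conditions.

When would it mislead us to favor the strongest dimer? Think of human G6PD, loaded unboiled without SDS or reductant. The working enzyme falls apart to roughly 70% monomer, while severe variants with impaired structural NADP+ binding persist as a slower, dysfunctional dimer. There you measure each dimer band separately as a share of the lane and count excess slow dimer as a defect. Laboratories have had mixed results with that pattern, so you would check it against activity.

Now look at what our student purified. The glycophorin A helix has no structural NADP+ site to lose and no substrate pocket to obstruct. Its normal dimer survives SDS, and association is the very property she is asking about. She can use the ordinary analysis.

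First, she confirms that protein concentration, detergent concentration and incubation were matched, since these affect the balance. Second, she takes an unsaturated image, boxes the monomer and dimer in each lane, and subtracts local background. Third, she calculates the dimer fraction as D/(D + M), where D and M are the corrected intensities. Fourth, she compares each mutant with the unmodified protein across her independent runs, using one-way ANOVA followed by Dunnett's test.

Finally, she orders the mutants by how much dimer they have lost, leaving those she cannot distinguish tied. The substitutions with the lowest dimer fractions disrupt association most in this detergent, and that is what she should report.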